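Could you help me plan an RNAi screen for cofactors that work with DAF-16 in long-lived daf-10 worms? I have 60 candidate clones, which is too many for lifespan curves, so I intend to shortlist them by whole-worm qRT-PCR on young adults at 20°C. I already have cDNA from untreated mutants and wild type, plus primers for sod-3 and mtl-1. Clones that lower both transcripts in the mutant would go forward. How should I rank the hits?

Change the readout before you rank anything. Young daf-10 adults generally do not induce sod-3 or mtl-1, even though their extra lifespan largely depends on DAF-16. Your screen would be trying to reverse a rise that is absent. The DAF-16-like pattern here is mostly a drop in repressed targets, so look for clones that bring those transcripts back up.

First, test your existing cDNA for dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. Useful markers should sit at about a fifth to a half of wild type. Try sodh-1 as a less certain induced marker, and check your current primers against a daf-2 sample. Normalize to several reference genes, take −ΔΔCt as log2 fold change, and keep one average per direction.

Second, repeat that pilot on empty-vector RNAi bacteria with at least three biological replicates. These genes are sensitive to bacterial conditions, and support for the panel comes largely from a single allele and age. If the drop disappears, find markers by genome-wide profiling before screening.

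Third, measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds, always comparing a double mutant with its matching single null. Credit DAF-16 only where its removal weakens the effect and a two-way ANOVA on ΔCt shows a significant interaction. The first three genes also need DAF-12 for their repression, but that does not disqualify them if they pass this test.

Fourth, feed every clone to both mutant and wild-type worms. For each clone, average the mutant-versus-wild-type log2 fold changes across the validated repressed genes. Rank clones by how far they move that average toward zero relative to empty vector. This avoids rewarding clones that raise expression equally in both strains.

Finally, run lifespans on the leaders in both genotypes. A factor can control these transcripts yet be dispensable for longevity, as DAF-12 is.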